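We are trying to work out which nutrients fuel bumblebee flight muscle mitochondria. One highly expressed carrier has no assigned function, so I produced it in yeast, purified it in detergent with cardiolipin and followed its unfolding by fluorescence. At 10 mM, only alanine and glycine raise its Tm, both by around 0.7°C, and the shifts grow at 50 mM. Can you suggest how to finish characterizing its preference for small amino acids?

A mitochondrial carrier in detergent can melt roughly 0.5–1°C higher in just 10 mM glycine or alanine without either being its substrate. Such stabilization is repeatable and can increase with dose. It can also leave two similar compounds as the only hits, so your data do not yet show a preference.

What you need to learn is whether the response belongs to this particular protein. Prepare several family members with other jobs, such as the oxoglutarate, phosphate and ADP/ATP carriers, ideally in the same buffer, detergent and cardiolipin. Run them beside the bee protein with both compounds at both concentrations. For each protein, calculate ΔTm = Tm(with compound) − Tm(without compound), taking uncertainty from separate purifications. Judge your shifts against these controls, because my rough figure rests on few carriers and may differ in your detergent.

Comparable shifts across the set would mean that both hits are probably nonspecific. In that event, report no convincing candidate and expand the library. A shift confined to the bee carrier, or well above the rest, would support binding and justify a liposome assay to establish transport.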